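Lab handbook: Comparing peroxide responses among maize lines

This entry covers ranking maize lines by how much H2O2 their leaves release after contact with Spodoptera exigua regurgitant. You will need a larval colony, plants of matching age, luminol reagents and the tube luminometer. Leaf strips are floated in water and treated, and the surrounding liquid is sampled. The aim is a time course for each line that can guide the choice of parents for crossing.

Dialyze the regurgitant before screening. Crude secretions can suppress luminol light even at 1:500, so a responsive line could be scored as silent. This is established only for Mythimna loreyi on rice, and the inhibitor is unidentified, so step 5 is essential here.

1. Feed late-instar larvae on maize for at least three days, then collect regurgitant. Reserve some crude material to check for interference.
2. Remove debris at 14,000 × g for 10 minutes at 4°C. Record the supernatant volume for dosing later.
3. **Dialyze the unheated supernatant with a 3.5 kDa membrane**, overnight in a large excess of cold water, changed several times. Small inhibitors escape while large elicitors remain. Heating and sterile filtration are unlikely to achieve this, and dilution weakens both.
4. **Keep the liquid inside the tubing.** Record its volume and store aliquots at −80°C to avoid repeated thawing.
5. Without tissue, prepare water and working-strength crude and dialyzed material, each with and without 2 µM H2O2. Read after five minutes. Recovery equals (spiked sample − unspiked sample) / (spiked water − unspiked water). If it stays well below one, extend dialysis and make standards in the same preparation.
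6. Treat rested strips at 1:100 final. To allow for swelling, add (assay volume / 100) × (recovered volume / starting volume). Confirm that the batch still elicits a response before screening every line.
7. Sample before treatment and at roughly one, three and five hours, since one early reading could miss the response. Include water-treated strips of each line to account for cutting and handling.
8. Convert counts with an H2O2 standard curve and subtract starting values, so that lines are compared by their increases.

The spin, dialysis schedule, storage and volume correction are sensible defaults. Rankings apply to the high-molecular-weight fraction, because fatty acid conjugates and short peptides may be lost. Repeat step 5 whenever the insect, diet or detection format changes.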